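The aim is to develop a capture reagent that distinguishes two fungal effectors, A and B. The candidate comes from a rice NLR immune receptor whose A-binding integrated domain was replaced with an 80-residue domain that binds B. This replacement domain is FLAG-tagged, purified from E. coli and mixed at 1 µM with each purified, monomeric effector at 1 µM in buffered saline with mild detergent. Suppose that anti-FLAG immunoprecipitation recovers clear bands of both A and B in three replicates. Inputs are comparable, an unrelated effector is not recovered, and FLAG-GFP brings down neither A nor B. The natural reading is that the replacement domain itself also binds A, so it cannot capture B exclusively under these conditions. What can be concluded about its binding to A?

A band of A in that eluate means A stayed with the anti-FLAG beads through the washes when the replacement domain was present. So what else could have held it there? If A stuck to the resin, antibody or tag, or simply precipitated, it should have come down with FLAG-GFP too, and it didn't, despite comparable inputs.

Could something be bridging them? In a plant extract I'd wonder about the rest of the receptor or a partner NLR, but this is the isolated domain made in E. coli and mixed with purified effector. The original A-binding domain isn't in the tube. Each effector is tested separately, so A can't be riding on B either, and a trace bacterial contaminant is a poor candidate for carrying down clear bands three times.

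Maybe the domain is just sticky outside its parent protein? Then I'd expect it to pick up the unrelated effector, which it doesn't, and the binding survives salt and detergent. The effectors are monomeric, which argues against trapped aggregates. And if the supposed A band were really the small bait or an antibody fragment, it would appear in the unrelated-effector lane as well.

Now, 1 µM is high enough that a modest interaction and a very tight one could both give clear bands. So the domain might still strongly prefer B, and this doesn't tell us whether the full receptor would respond to A in rice. But the claim is only about capture under these conditions, and even a weaker interaction defeats exclusivity if it brings A down.

I'd take the natural reading, then. The replacement domain binds A directly, as well as B, and it cannot serve as a B-exclusive capture reagent under these conditions.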